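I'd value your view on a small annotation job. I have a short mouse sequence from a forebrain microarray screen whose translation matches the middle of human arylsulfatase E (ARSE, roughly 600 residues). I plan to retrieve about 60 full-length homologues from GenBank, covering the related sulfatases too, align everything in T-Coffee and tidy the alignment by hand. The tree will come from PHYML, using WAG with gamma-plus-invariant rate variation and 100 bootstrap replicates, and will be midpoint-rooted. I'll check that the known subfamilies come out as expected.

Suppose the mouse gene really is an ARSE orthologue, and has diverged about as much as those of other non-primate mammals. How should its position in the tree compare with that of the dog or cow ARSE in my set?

Let's follow the fragment through each step and see whether anything treats it differently from dog or cow. First, alignment pads it with long gaps at both ends. PHYML treats those as missing data, so they don't count as differences or make the mouse resemble other gapped sequences. Its placement comes from the residues we have, while the full-length proteins establish the framework. The cost is mainly precision. As a rough guide, 100 residues should usually identify the subfamily, whereas 30 conserved ones might leave ARSE hard to separate from its close relatives ARSD, ARSF and ARSH.

Next come T-Coffee and our hand tidying. An aligner can scatter a fragment's end residues into the wrong columns, creating false substitutions and lengthening its branch. We would need a fair share of the fragment misaligned to move it out of its subfamily, though, and that is unlikely for a recognisable mammalian match. It would also be easy to see during editing.

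Then we have the model and the root. A very fast-evolving mouse sequence could be drawn towards distant sulfatases, or even shift the midpoint. But we have supposed ordinary divergence, so there is no unusually long branch to cause that. Rate variation among sites helps account for the fragment covering a fast or slow region, and midpoint rooting doesn't alter the underlying connections.

So we should expect the mouse sequence to fall inside the mammalian ARSE clade, along with dog and cow, at a broadly comparable distance from human ARSE. If the tree recovers the species relationships, mouse will join the primate side, with dog and cow grouping together. Its exact branching point and branch length will be less certain, and bootstrap support may be lower, so a shuffle among those mammals wouldn't count against orthology. Membership of the ARSE clade is the result to read, and your plan is suited to finding it.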